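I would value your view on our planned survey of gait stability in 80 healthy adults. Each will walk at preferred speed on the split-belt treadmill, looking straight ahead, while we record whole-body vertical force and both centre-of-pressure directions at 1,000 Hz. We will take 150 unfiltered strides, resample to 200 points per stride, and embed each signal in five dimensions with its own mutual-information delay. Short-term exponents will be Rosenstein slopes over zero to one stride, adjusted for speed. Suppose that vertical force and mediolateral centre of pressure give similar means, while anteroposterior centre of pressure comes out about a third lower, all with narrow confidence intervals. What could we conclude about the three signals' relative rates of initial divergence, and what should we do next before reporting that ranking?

The tempting reading is that anteroposterior centre of pressure diverges more slowly. Speed is an unlikely explanation, since all three signals come from the same strides, and narrow intervals make chance unlikely. Neither fact shows that the slope measures initial divergence.

That requires the log-divergence curve to be roughly straight across the fitted window. Vertical force and anteroposterior centre of pressure repeat every step, or about 100 samples, so the 200-sample fit spans two of their cycles but only one mediolateral cycle. If a curve levels off early, its slope largely reflects the distance from starting separation to plateau.

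Suppose, for illustration, that one curve rises 1.5 log units steadily over a stride, while another rises 1.0 in a fifth of a stride and then flattens. The second has a much lower fitted slope, yet its initial rate is 1.0/0.2 = 5 per stride against 1.5. If it instead rose steadily throughout, it really would be slower. The summary slopes cannot distinguish these cases.

Noise and embedding could also contribute. Unfiltered noise raises the starting separation, and a factor of just 1.65 removes ln(1.65) ≈ 0.5 log units, a third of that assumed rise. Five dimensions span four delays, so assumed delays of 10 and 40 samples cover 40 and 160 samples, potentially reshaping much of the fitted curve.

The supportable conclusion is therefore only that the anteroposterior zero-to-one-stride slope is lower under this processing. Before reporting a ranking, plot the existing divergence curves and their local slopes, looking for an early straight region in each signal. Refit there, and check that the order survives a common delay and modest low-pass filtering. Early bending seems likely, although its effect on the order is uncertain. Without straight regions and a stable order, the initial rates should remain unranked.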